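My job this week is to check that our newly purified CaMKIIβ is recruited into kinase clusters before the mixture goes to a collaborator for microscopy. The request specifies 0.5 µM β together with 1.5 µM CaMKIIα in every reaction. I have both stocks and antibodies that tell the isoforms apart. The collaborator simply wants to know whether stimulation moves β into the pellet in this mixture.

Do I need more than our normal 16,000 × g? I would for β alone, because its clusters mostly remain suspended and call for 100,000 × g. A mixture with little α could also mislead me. Here, though, α is at 1.5 µM, a threefold excess, and under those conditions β pellets along with it at low speed. The normal spin will do.

Both stocks get their usual 45 min pre-clear at 100,000 × g and 4 °C. I will combine them as requested in low-salt buffer at pH 6.4, supply 2 mM CaCl2, 1 µM calmodulin, 1 mM ADP and 10 mM MgCl2, and wait 5 min at room temperature. For the baseline, the same proteins go into pH 7.4 buffer with EGTA, without ADP, calcium or calmodulin.

Matched volumes then spin for 30 min at 16,000 × g and 4 °C. For each isoform, I will send pellet/(pellet + supernatant) under both conditions and the fold change. I will describe any β increase as co-clustering with α, since this mixture cannot reveal what β does by itself.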